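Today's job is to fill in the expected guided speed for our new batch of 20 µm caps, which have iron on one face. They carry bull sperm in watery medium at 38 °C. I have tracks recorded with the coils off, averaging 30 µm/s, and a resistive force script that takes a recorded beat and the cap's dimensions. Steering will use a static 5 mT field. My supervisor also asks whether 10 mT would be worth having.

My starting estimate is 30 × 1.6 = 48 µm/s. Copying over the coils-off value would assume that the tail is a fixed motor, but its beat depends on how the head is held. With the field on, I expect the same frequency and more distance per beat, probably because restrained yaw reshapes the waveform. The script prescribes the beat, so it would predict only a few percent extra. Going to 10 mT should add little.

The factor rests on limited data, and the waveform explanation is an inference, so I'll calibrate this batch. I need three-second clips at about 500 frames per second, with and without 5 mT. Smoothing positions over 0.1 seconds gives path speed v. Subtracting a moving average from the cap angle and finding the spectral peak gives frequency f. The gain should appear in v/f.

I'll also switch the field on and off during one track, looking for a reversible change, and confirm that empty caps don't drift. Any travel times will use progress along the steering direction, because guided paths can be helical.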